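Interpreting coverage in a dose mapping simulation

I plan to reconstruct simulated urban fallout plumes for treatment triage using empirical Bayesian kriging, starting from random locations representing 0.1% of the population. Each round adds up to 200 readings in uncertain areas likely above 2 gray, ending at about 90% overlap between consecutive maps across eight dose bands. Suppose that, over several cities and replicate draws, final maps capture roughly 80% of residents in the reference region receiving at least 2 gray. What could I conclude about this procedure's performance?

I'll trace what each step does besides its intended job. Population-based sampling favours dense neighbourhoods, kriging smooths steep gradients, and targeted readings favour plume segments already found. Together these could miss a narrow tail. That could matter locally, but any residents missed are already counted in the comparison with the reference, so it doesn't undermine the 80%.

The stopping rule rewards stability, and a map can settle while still being wrong. I would worry if the 90% overlap were offered as accuracy, but coverage here is measured separately against the known plume.

Finally, scoring only captured residents could reward an oversized map. Gross inflation seems unlikely, because readings in uncertain areas predicted to exceed 2 gray should pull an overextended boundary back. Still, coverage alone doesn't count false positives or errors between dose bands.

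I would conclude that sparse, adaptive sampling locates about four fifths of residents receiving at least 2 gray across these simulated cities, while missing about one fifth. That is useful sensitivity for a first triage map under simulated conditions, though being outside its boundary wouldn't clear someone of exposure.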